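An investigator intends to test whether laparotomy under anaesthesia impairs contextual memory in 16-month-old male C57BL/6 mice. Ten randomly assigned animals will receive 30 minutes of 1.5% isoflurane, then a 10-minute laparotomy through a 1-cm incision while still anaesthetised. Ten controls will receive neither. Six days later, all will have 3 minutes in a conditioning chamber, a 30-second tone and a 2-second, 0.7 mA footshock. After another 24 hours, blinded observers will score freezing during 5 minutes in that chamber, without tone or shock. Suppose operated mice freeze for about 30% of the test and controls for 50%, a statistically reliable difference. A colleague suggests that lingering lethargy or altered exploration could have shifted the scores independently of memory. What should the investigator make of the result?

Your colleague's suggestion is reasonable in principle, because freezing is scored as an absence of movement, and anything that changes activity can change the score. The direction matters, though. A lethargic or sore mouse moves less and would tend to be scored as freezing more. Your operated mice froze less, so residual lethargy at testing would hide part of a deficit rather than create one.

To produce the result through activity alone, surgery would have to make the mice restless enough to spend an extra minute of the five moving. Testing comes seven days after a brief anaesthetic and a small incision. Isoflurane will have long cleared, and general locomotion has usually recovered by then, even in mice of this age. Hyperactivity of that size is unlikely.

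The other route is through training, since the operated mice might explore too little to learn the chamber or feel the shock less. However, they have had six days to recover, three minutes is ample exposure to the context, and 0.7 mA is well above the threshold for a clear response. It would take obvious sickness or marked insensitivity to account for the gap, and neither is expected. If you record the conditioning session, pre-shock movement and the burst of activity at the shock will let you check both without further animals.

I would take the fall from 50% to 30% as evidence that laparotomy under isoflurane impairs contextual fear memory in these mice about a week later. Describe it as the effect of the combined procedure, which is what you set out to test and what the untreated controls allow. Because surgery preceded training, the impairment could lie in forming, consolidating or retrieving the memory, but lingering lethargy is not a persuasive alternative explanation.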